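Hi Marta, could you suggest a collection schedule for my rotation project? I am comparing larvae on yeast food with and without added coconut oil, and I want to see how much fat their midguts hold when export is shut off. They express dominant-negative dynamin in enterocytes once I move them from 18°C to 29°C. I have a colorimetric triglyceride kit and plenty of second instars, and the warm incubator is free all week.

Most people would induce for a day to maximise storage, but by then the extra fat may have gone. With dynamin inhibited, droplets accumulate over 3–6 hours and have largely receded at 24, perhaps because absorption suffers too. You could wrongly conclude that neither diet causes retention.

Shift in the morning and collect roughly 6 hours later, treating driver-only larvae identically. The exact peak is unknown and oil could move it, so first stain both diet groups with Nile red at 0, 3, 6, 9, 12 and 24 hours.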